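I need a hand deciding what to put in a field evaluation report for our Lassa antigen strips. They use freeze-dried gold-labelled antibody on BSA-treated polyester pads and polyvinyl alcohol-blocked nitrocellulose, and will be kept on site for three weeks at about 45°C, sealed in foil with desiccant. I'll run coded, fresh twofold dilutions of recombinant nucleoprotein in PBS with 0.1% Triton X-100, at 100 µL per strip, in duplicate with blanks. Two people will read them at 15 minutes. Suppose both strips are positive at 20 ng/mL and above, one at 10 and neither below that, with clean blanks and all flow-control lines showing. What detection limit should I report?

The obvious reading is 20 ng/mL, the lowest concentration at which both strips were positive. One positive out of two at 10 ng/mL puts that level in the borderline zone, while the clean blanks and control lines support a valid run.

What could undo that is heat damage, since three weeks at 45°C might weaken the antibodies enough to lose faint lines. However, dried antibodies tolerate heat far better than antibodies in solution, and foil with desiccant excludes the moisture that drives much of the deterioration. More decisively, you are running fresh standards on the strips kept on site, so any loss by the time of testing is already included in your result. Unheated strips would only be needed to claim that storage had no effect.

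The straightforward reading holds. Report: "The observed visual detection limit was 20 ng/mL recombinant nucleoprotein (2 ng per strip) in PBS with 0.1% Triton X-100, read at 15 minutes by two readers, after three weeks of sealed, desiccated storage at about 45°C. Two of two strips were positive at 20 ng/mL, and one of two at 10 ng/mL."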